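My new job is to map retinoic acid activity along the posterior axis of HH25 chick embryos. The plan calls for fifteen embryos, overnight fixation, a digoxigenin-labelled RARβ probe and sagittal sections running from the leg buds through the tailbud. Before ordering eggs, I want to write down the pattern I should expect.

The plan says "activity", but I'd be looking at one product of that activity. Each product has requirements of its own, so it can be missing while the process carries on. Cas13d enzymes come to mind: one of these RNA cutters disturbs many genes yet looks clean when judged by ribosomal RNA breakage, possibly because it favours other substrates.

My equivalent of the broken ribosomal RNA is the RARβ transcript. Any region that responds through other genes will drop off my map. That argument can't tell me which regions, but the late tailbud is a known one. It releases retinoic acid and still stains poorly. So I expect clear neural tube staining between the somites, fading into a weak tailbud, and I could easily misreport that as signalling shutting down.

To see the activity there I need Crabp2. It uses DR1/DR2 response elements rather than DR5, a plausible but unproven reason for the difference. It should mark the neural chordoneural hinge and medial mesoderm progenitors, largely sparing the distal notochord. I'll keep RARβ for comparison only. Since a good trunk stain says nothing about sensitivity further back, I'll also culture HH19-22 tailbuds for 24 hours in 5 µM RAR and RXR antagonists, and look for weaker Crabp2 than in vehicle controls from the same staining run.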